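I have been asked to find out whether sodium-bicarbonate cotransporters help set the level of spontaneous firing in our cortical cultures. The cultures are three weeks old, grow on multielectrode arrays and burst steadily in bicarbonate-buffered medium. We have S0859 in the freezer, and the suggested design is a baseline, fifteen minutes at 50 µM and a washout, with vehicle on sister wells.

Firing here is restrained by GABA-A receptors, and 50 µM S0859 can abolish their responses within minutes while leaving glutamatergic currents intact. I could get more bursting with no transporter involvement, and vehicle and washout would look perfect. The evidence for this block is thin, so I should check our own cells.

I will puff 30 µM isoguvacine in tetrodotoxin before, during and after the same exposure, recording whole-cell with defined chloride and strongly buffered pH. Fitting I = g(V − E_GABA) across voltages separates a shifted gradient, which mainly moves E_GABA, from receptor block, which lowers g. The blocked fraction is 1 − g_drug/g_baseline, judged against vehicle rundown. If g falls, I will match that block with gabazine on the arrays. Similar bursting would mean disinhibition could explain the effect.

The main experiment should really be a knockdown, verified by pH recovery. I will credit the transporters only if a manipulation that preserves GABA-A conductance reproduces the change. Until then, I can report only a drug effect with two unresolved explanations.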